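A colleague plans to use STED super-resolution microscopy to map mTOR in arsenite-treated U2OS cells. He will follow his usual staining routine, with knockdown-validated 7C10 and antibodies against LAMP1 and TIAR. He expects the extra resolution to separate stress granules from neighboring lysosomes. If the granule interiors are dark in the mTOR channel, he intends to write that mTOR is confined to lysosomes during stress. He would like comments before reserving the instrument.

The plan needs a second, deliberately chosen mTOR antibody. In arsenite-treated HeLa cells, 7C10 stains late endosomes and lysosomes, usually clustered by the nucleus, while another antibody stains stress granules outside those clusters. Dark granules with 7C10 therefore cannot carry his conclusion. Finer resolution only sharpens what is labeled, and knockdown validation only tests the signal already seen.

I recommend these changes:

1. Keep 7C10 for the LAMP1 compartment, and add an antibody reported to stain granule mTOR for the TIAR compartment. Santa Cruz sc-1549-R is the likely one to buy.
2. Prepare HeLa reference coverslips under conditions that show both patterns. Starve them of serum overnight, apply 500 µM sodium arsenite for one hour, fix with 4% paraformaldehyde and permeabilize with 0.2% Triton X-100. Process the U2OS coverslips alike.
3. Put the two mTOR antibodies on separate sister coverslips for each line, because both come from rabbit and ordinary secondaries recognize them equally.
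4. Co-stain all coverslips for both markers, confirm that granules formed, and compare the antibodies in each compartment.
5. Name the antibody behind each location, and say so wherever the two disagree.

Will this necessarily reveal granule mTOR in his cells? No. He can count on the difference for one antibody pair in arsenite-treated HeLa cells, but it is not established in U2OS, where the pair is worth trying with HeLa alongside as the check. A granule signal could also be cross-reaction with another protein, although the presence of mTOR's partner Raptor in granules argues for a real pool. An mTOR knockdown is a sensible addition if his paper will depend on that signal.

He should run the paired staining first, then take both sets of coverslips to the STED microscope.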